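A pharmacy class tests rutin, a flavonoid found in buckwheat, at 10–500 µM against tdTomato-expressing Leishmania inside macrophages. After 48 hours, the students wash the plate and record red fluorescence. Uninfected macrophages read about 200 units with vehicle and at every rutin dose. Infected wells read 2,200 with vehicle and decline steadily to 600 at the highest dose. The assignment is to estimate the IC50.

**Question 1. Can the class use these readings as a measure of parasite burden?**

Yes. Misleading background arises with flavonol aglycones, which can add persistent light to macrophage cultures at tens of micromolar and require stained amastigote counts. Rutin is a glycoside, lacking the free 3-hydroxyl group suspected of causing that effect. That mechanism is unproven, but the deciding fact is that treated, uninfected cells match vehicle at every dose.

**Question 2. What is the inhibition at the highest concentration?**

Subtracting the background of 200 leaves 400 units for treated wells and 2,000 for vehicle. Inhibition is therefore 100 × (1 − 400/2,000), or 80%. The same subtraction works throughout because the background is constant.

**Question 3. How should the students finish the analysis?**

They should calculate inhibition at all doses and fit the IC50 by nonlinear regression, since the responses bracket 50%. No doses need to be dropped or replaced by microscopy. To claim selectivity, they would also measure 48-hour macrophage toxicity and calculate CC50/IC50.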